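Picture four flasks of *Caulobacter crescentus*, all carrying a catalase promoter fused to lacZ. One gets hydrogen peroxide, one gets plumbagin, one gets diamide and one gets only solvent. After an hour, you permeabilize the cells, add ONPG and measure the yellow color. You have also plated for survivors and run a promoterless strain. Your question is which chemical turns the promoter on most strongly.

Now, what does yellow tell you? It tells you how much enzyme still works. An oxidant can switch on the gene while spoiling its product, and each oxidant strikes its own balance. Your palest treated tube could come from your busiest promoter. Would your controls notice? The solvent flask saw no oxidant, the promoterless strain has almost no enzyme to lose, and colonies grow perfectly well without LacZ.

So measure the message. Take RNA from at least three independent cultures and run quantitative RT-PCR for catalase, lacZ and a reference you have shown to be constant. Check for DNA by leaving out reverse transcriptase. Subtract reference Ct from target Ct. With ideal amplification, every cycle by which treatment shrinks that difference means a doubling. Rank on that.

If you want to keep the color assay, challenge existing enzyme in extract with each dose for an hour, alongside solvent. Then challenge cells carrying an always-on fusion, comparing activity with lacZ mRNA. If either shows a loss, lower the dose and repeat. Published support here is sparse, so your own checks must decide.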